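Two batches of rabbits, given an identical vaccine, can make antibodies that differ in their power to stop parasites growing. Nobody knows why. The scatter within either batch gives no warning, so comparing fresh samples with archived ones can manufacture a difference between vaccines.

In NMR binding measurements, also for unknown reasons, two protons on one molecule can report different affinities. Follow only one, and your ranking of compounds looks deceptively firm. Each time, the uncertainty lies in something sampled just once.

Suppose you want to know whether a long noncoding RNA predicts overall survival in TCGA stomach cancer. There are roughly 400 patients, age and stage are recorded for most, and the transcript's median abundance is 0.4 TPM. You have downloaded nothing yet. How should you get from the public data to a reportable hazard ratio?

What might you sample just once here? The route from raw signal to number, whose influence would then be missing from your interval. One pipeline is one rabbit batch, or one proton. At this abundance, two standard pipelines can correlate at only around 0.4, probably because small differences in counting compete with biology. You could announce an association, or miss one.

You need no new subjects to check. Download the STAR and legacy RSEM values from UCSC Xena, both already logged, and declare one primary before looking at survival. Keep primary tumours present in both. Calculate Spearman and Pearson correlations, convert each source to z-scores, and fit the same Cox model to the same patients. Then report the agreement and both hazard ratios with intervals, whichever turns out significant.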